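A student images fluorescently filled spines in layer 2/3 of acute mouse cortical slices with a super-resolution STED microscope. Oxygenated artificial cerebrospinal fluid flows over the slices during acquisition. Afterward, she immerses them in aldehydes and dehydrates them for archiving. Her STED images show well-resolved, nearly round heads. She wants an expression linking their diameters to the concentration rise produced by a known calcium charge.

Start with what happened to a head before it was measured. If its native diameter is D and preparation multiplies lengths by f, the recorded diameter is d = fD. Its native volume is therefore V = π(d/f)³/6.

When slices are measured after aldehyde immersion and conventional dehydration, f can be roughly 0.8 for heads while staying near 1 for postsynaptic densities. Each structure then needs its own calibration against high-pressure-frozen tissue, particularly since the effect is inconsistent across laboratories.

Here, the images were acquired while the tissue was alive. Later processing cannot alter them, so f = 1 and the ordinary formula holds:

V = πd³/6.

A calcium charge Q delivers Q/(2F) moles, where F is Faraday's constant. Dividing by volume gives the rise before buffering and extrusion:

ΔC = 3Q/(πFd³).

With Q in coulombs and d in meters, the result is in moles per cubic meter, which equals millimolar. She should insert her diameters directly, checking scale and resolution as usual. Adding a shrinkage correction would make the predicted rise too small.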